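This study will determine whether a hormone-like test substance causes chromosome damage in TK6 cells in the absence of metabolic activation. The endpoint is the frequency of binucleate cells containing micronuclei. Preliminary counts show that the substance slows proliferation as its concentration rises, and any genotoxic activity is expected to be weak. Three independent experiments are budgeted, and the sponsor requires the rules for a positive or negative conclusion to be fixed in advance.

The analysis will require three concurrent arms, exposed for 4, 23 and 48 hours. Each will be washed, given 23 hours in cytochalasin B at 4.5 µg/mL, and compared with its own time-matched control.

The 48-hour arm is essential to a negative conclusion. Oestradiol, which also slows proliferation, can escape detection after one day of treatment, even at cytotoxic concentrations, and time in compound-free medium does not make up the shortfall.

Toxicity will be assessed in parallel cultures lacking cytochalasin B. Doublings will be calculated as log2(final count/initial count), corrected for dilution. Each arm's highest concentration will be chosen separately to give about 50% of control doublings.

A significant, concentration-related increase exceeding historical control limits at acceptable toxicity in any arm will count as positive, and its exposure time will be stated. A negative conclusion will require all three arms to be valid and negative.

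The report will justify exceeding the standard 1.5–2 cell cycles as a precaution, since support comes from limited work on oestradiol. Comparing the two longer arms will show whether duration matters here.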